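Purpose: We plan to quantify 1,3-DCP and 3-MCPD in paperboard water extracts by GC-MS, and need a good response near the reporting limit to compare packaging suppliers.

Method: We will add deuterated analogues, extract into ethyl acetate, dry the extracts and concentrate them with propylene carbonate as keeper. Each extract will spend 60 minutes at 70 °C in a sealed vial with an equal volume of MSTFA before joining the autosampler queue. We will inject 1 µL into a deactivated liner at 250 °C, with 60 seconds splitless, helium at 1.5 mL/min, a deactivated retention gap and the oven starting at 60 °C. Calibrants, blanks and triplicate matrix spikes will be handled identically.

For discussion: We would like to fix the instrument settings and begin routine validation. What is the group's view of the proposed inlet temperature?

Our analytes should already be silyl ethers when they reach the inlet. An hour at 70 °C with an equal volume of MSTFA gives dried extracts a large excess of reagent and ample time, even for the secondary hydroxyls. If we relied on derivatisation during injection, inlet temperature could govern the yield and would need optimising, although results on this differ between laboratories. Here it only has to vaporise the derivatives and deliver them intact.

Both derivatives are volatile enough to transfer readily at 250 °C. Free chloropropanols can adsorb or lose HCl on hot, active surfaces, but capping the hydroxyls and using a deactivated liner largely removes that concern. The deuterated analogues cannot recover lost sensitivity, though they should correct modest variation in transfer.

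Backflash also looks unlikely. One microlitre of this mixture should expand to a few hundred microlitres, which an ordinary splitless liner can hold, and 60 seconds at 1.5 mL/min sweeps it with more than its own volume of helium. The oven starts below the boiling points of ethyl acetate and MSTFA, so we expect the retention gap to refocus the band.

The keeper deserves more thought, because it is easy to regard it as finished with once evaporation ends. Propylene carbonate boils at about 242 °C and may make up a substantial part of what we inject. It does not need to reach its boiling point to evaporate in flowing helium, so it gives us no reason to run hotter. It will, however, enter the column in far greater quantity than either analyte, and it could elute close enough to distort their peaks or raise the background. Identically treated calibrants would share that problem, so good relative recoveries could conceal a poor absolute response. Any such overlap would be best addressed through the amount of keeper or the oven ramp, since an inlet cool enough to hold it back would risk slow analyte transfer and carryover.

We are fairly confident that 250 °C is suitable, and we see little to gain from a temperature series. We should fix it and begin validation, using the first lowest calibrant to confirm that both peaks are well shaped and clear of the keeper.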